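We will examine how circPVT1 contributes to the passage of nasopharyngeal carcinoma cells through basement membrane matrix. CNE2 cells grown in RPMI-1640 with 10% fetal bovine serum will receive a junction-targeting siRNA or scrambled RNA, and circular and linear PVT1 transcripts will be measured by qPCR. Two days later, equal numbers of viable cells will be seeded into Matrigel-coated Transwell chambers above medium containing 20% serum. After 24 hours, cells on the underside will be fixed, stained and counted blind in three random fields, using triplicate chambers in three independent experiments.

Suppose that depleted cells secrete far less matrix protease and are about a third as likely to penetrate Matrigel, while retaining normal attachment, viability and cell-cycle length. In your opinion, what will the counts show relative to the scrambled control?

The depleted cells should give roughly a third as many stained cells per field as the scrambled control, because fewer can digest a path through the Matrigel. A lower count could also arise if knockdown slowed proliferation, leaving fewer cells to cross or fewer daughters on the underside. That would require a difference in division or survival during the assay, and here cell-cycle length, viability and attachment are all normal. Seeding equal viable numbers also removes any difference accumulated over the preceding two days, and any division during the 24 hours multiplies both groups alike. The drop of about two-thirds will therefore reflect reduced invasion.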